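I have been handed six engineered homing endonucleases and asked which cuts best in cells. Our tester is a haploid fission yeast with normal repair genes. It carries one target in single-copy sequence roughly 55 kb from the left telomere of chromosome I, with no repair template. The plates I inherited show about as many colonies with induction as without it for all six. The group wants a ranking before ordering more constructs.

Before I call these enzymes weak, I need to know whether a cut here would kill. If the tip is dispensable, the cell can lose it. Degradation can then run about 20 kb inward to a repeat, which recombines with a copy in the same orientation relative to its telomere and gains a new end. The target is gone, so further induction does nothing. Nearly every cell could be cut and still form a colony.

First I will check for essential genes between the site and the telomere. If there are none, I will search inward as far as the first essential gene for repeats shared with chromosome ends, such as the DUF999 family. Unique sequence at the cut settles nothing.

The evidence for rescue is narrow, and it is only plausible at this end, so I will pilot an active enzyme and a catalytically dead one. During the first hours I will run quantitative PCR across the site, normalized to an uncut locus. Efficient cutting with normal plating would rule out survival as my readout.

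The most important change is moving the target to lys1, checking for essential genes on both sides and no nearby flanking direct repeats. Once cutting there proves lethal, I will calculate survival as induced divided by uninduced colony-forming units, then divide by the same ratio for a no-site strain. The lowest survival marks the best enzyme.

If I must keep the present site, I will insert a marker distal to it, induce without selecting for that marker, recover colonies on noninducing medium and replica-plate. I will rank by the fraction losing the marker above uninduced background. That ranking needs validation against direct cutting, and PCR must confirm loss, because subtelomeric markers can be silenced.

If variants saturate either readout, I will shorten or weaken induction. Before blaming any survival on poor cutting or target mutation, I will map several survivors by PCR over tens of kilobases inward and sequence their junctions.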